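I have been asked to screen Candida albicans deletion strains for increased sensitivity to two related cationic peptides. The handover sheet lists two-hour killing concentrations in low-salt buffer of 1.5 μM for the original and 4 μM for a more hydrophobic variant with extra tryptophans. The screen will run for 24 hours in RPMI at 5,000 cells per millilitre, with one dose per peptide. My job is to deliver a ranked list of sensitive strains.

The extra tryptophans catch my attention, because the variant may tolerate salt much better than the original. My ranking depends on the wild type growing well enough for sensitive strains to stand out. If I multiplied both buffer values by ten, the variant could flatten every well. With so few cells exposed for so long, even 4 μM might do that.

I will therefore titrate each peptide against the wild type, twofold from 0.4 to 100 μM, under the exact screening conditions. I will find where XTT reduction falls by 90% and start at one quarter to one half of that concentration.

My provisional guesses are 1 to 2 μM for the variant and 12 to 23 μM for the original, which reverses their buffer order. Composition is only a clue and the evidence is slim, so I will check killing in saline too.

Each batch gets a wild-type dilution plate to confirm substantial but reduced growth and mostly intact membranes. Only then will I rank strains by treated signal divided by their own untreated signal.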